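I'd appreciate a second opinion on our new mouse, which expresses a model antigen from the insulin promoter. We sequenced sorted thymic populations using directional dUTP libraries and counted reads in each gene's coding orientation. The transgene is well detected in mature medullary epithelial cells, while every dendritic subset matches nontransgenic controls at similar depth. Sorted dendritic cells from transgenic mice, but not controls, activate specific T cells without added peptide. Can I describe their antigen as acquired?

Yes, go ahead. Doubt arises when dendritic cells test positive in an assay that merges both RNA strands, as with ordinary qPCR in RIP-mOVA thymus, where antisense transcripts may contribute. Your directional counts already measure sense RNA in your own line, so separate strand-specific reactions would add little. Plot normalized counts for each population beside the nontransgenic controls, state your detection limit, and show the T cell responses alongside. Presentation by cells with no detectable sense transcript supports the usual reading that they obtained the antigen from other cells.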